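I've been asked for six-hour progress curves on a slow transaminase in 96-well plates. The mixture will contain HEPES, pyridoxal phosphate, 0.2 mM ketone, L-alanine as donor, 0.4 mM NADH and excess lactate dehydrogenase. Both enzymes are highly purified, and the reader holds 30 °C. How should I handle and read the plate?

The obvious worry is that other cellular enzymes will consume NADH, but purified proteins leave little room for that.

I will be reading the same wells repeatedly, which works only if the light samples the reporter fairly. An insoluble reporter clouds the liquid and gathers on surfaces. That happens with the donor 2-(4-nitrophenyl)ethan-1-amine, whose red precipitate has to be collected on adhesive film by inverted shaking and read through that same film.

My donor, however, is alanine. It becomes pyruvate, which is reduced to lactate as NADH is oxidized, and all of these stay dissolved. There is nothing for a film to collect.

I'll keep the plate upright under a clear seal, follow the fall at 340 nm, subtract a blank without transaminase, and convert to concentration with NADH standards of the same volume.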